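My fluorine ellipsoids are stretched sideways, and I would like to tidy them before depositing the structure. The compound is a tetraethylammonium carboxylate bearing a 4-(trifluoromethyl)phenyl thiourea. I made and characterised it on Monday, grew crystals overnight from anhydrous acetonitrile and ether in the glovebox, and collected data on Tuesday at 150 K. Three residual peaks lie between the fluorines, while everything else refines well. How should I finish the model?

Model the CF₃ in two orientations. Take the residual peaks as the second set of fluorines, make the two occupancies sum to one, and apply similarity restraints to the C–F distances, F···F distances and displacement parameters. Then check that the difference map is flat.

The group's identity becomes a concern when a basic salt like this spends weeks in wet solvent, where aryl CF₃ can hydrolyse to a carboxylic acid. Your fresh material crystallised overnight under anhydrous conditions, so it had no such exposure. Ordinary rotational disorder is the right reading.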